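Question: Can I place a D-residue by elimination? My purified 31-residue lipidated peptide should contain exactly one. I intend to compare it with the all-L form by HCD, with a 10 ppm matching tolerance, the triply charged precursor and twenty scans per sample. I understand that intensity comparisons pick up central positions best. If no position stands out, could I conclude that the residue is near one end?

Best answer: Elimination depends on having searched one region with something capable of finding the target there. A method's working range belongs to particular conditions, and under others its blind area may cover everything. An empty search then favours no location.

The central sensitivity you mention belongs to the 4+ precursor. With this sort of peptide, 3+ can produce a fine series of fragments and still not disclose a central site. One might expect its less mobile protons to help, and why it fails is unknown. Your blank profile could therefore send you off synthesising terminal epimers when the inversion is at position 16.

Select 4+ and start at 20% normalised collision energy. Express each doubly charged y ion as a fraction of all matched fragment intensity, subtract its all-L value, and test against the replicate scatter. A site between about 11 and 21 should give an increase for cleavage one or two bonds to its C-terminal side. The evidence covers just one peptide, so check that a known central epimer of yours does this. If it does and your unknown stays flat from 4+, a site nearer an end becomes a reasonable hypothesis to test with synthetic standards.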